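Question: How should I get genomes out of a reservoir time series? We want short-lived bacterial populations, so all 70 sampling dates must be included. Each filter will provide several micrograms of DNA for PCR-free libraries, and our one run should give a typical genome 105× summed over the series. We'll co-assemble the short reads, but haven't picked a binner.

Best answer: The familiar concern with water samples is amplification bias from scant DNA, which your plentiful, PCR-free input removes.

More relevant is that one allotment of reads has to stretch over many observations. Approximations that describe large counts nicely become unreliable when most entries are tiny. A model of the counting process itself can still accumulate that weak evidence.

Each date gets roughly 1.5×. A tool such as CONCOCT, which fits Gaussians to log coverage after adding pseudocounts, could scatter or merge the rare populations you want. With such binners I'd suggest fewer, deeper samples, but you need every date.

So use a multinomial mixture, as in MetaGen, for which numerous shallow samples can be an asset. Keep contigs longer than about 1 kb and count their mapped reads separately for each date. Seed the clusters by hierarchically clustering the top 10–30% of contigs by read count, with cosine distance. Alternate between updating contig memberships and updating each cluster's weight and proportions across dates until the fit converges. Repeat for different cluster numbers and take the lowest BIC. Genomes that rise and fall in proportion will remain hard to separate.

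Labs report mixed results on whether many shallow samples harm coverage-based binning, and newer binners may narrow the count model's advantage. Compare candidates on a simulated 70-date series at your depth, then check the real bins' completeness and contamination with single-copy genes.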